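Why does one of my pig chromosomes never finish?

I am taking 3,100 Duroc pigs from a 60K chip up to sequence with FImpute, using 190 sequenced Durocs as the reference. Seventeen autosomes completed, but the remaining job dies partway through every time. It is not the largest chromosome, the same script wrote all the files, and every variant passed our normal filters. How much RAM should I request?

Hold off on the RAM, since larger chromosomes finished. FImpute can lose a whole chromosome to a few megabases packed with sequence variants but nearly bare of chip markers. Ordinary filters judge sites individually and miss this pattern.

Bin both position lists by floor(position / 1,000,000), keeping empty bins, and plot the counts against their chromosome medians. Look for a trough in chip markers under a spike in variants. No accepted cutoff exists, so choose the most extreme block. Drop it from the reference genotypes, target genotypes and map, reindex the markers, and resubmit. Odd density does not always cause a crash, so this rerun is your test. If it works, list the interval as untested.

Screen the other seventeen too, because similar blocks can impute badly without any error. Leave those in with a warning label. To measure the damage, split your sequenced Durocs into five groups and impute each from the other four using only its chip positions. Be wary of associations in any megabase where the correlation with true genotypes averages under roughly 0.7.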